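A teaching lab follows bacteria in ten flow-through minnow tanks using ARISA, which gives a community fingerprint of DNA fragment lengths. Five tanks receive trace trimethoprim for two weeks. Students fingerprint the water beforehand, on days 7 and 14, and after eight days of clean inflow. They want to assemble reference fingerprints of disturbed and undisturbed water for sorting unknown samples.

Question 1. Why not file all post-dose fingerprints as disturbed?

Some may resemble controls. Low-dose shifts can take two weeks to appear and fade within a week of washout.

Question 2. How should students decide?

They should calculate Bray–Curtis distances from relative peak areas, date by date. Treated water qualifies when its distance from same-day controls clearly exceeds control-to-control and baseline distances. Ambiguous sets are omitted. Timing evidence is limited, so every date needs checking.

Question 3. Would persistently altered skin change the label?

No. Skin can stay altered after water stops differing, so control-like water gets "no detectable disturbance".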